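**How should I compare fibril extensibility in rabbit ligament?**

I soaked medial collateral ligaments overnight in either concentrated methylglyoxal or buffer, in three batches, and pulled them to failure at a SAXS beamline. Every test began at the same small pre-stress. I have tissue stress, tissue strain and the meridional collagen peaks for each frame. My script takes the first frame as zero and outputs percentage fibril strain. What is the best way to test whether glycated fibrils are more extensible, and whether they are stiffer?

**Best answer**

Your first frame was recorded after the soak, so the treatment may have moved your zero. In tendon, heavy methylglyoxal exposure can take 1–2 nm off the starting period, D₀, while native fibrils only lengthen by about 2.5 nm before yield. Your script could therefore show nearly double the strain for a fibril that ends at exactly the control period.

Before running it, compare D₀ between groups in nanometres. Those sizes rest on limited evidence at doses far above physiological levels, so your ligaments need their own check. If the gap is trivial next to control extension, keep your script. If it isn't, do this:

1. Plot stress against absolute D for each ligament.
2. Read off D at tissue yield, using a 0.2% strain offset throughout. Look at the peaks there, since they broaden after yield and can split into loaded and relaxing populations. A split peak needs two Gaussians.
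3. Taking treated minus control, report all three terms of Δextension = ΔD_yield − ΔD₀ with confidence intervals. Only ΔD_yield tells you whether glycated fibrils reach a longer period.
4. Divide tissue stress by your ligament's fibril area fraction, provided the matrix bears negligible load. The maximum slope of this smoothed stress against D is stiffness, in MPa/nm. Multiplying by D₀ gives modulus, with a slight baseline effect.
5. Put batch in the statistical model, as stresses can vary substantially between preparations.
6. Check that D₀(1 + strain), with strain as a fraction, returns your yield periods.

Using D − D₀ won't rescue the comparison, because it contains the same offset. Borrowing the control D₀ would give shortened fibrils negative strain while under tension.

Do list your percentages alongside, since they correctly describe extension from mounting. Also bear in mind that matching periods would not prove matching molecular strain.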